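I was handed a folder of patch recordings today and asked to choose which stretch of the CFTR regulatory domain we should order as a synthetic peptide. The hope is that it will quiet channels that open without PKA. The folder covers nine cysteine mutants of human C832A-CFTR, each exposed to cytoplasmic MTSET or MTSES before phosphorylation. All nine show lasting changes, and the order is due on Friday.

These traces arise from reagent reaching the whole channel, native cysteines included. C832A alone gains two- to threefold with MTSET, phosphorylated or not, so a lasting tripling cannot locate my peptide. Nor can the MTSES traces, since 50 µM irreversibly removes much of the parent's current. Labs disagree somewhat here, so I need our own parent recordings with both reagents.

I'll subtract leak, divide post-MTSET current by ATP-only current, and consider only stretches containing sites significantly above the parent, perhaps ten to twenty times baseline. If none qualifies, the order waits.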